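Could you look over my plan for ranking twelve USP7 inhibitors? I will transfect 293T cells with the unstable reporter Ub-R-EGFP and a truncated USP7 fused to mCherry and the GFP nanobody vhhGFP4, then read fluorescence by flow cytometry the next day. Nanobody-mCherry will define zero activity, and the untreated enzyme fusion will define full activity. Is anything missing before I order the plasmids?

Your unmodified vhhGFP4 binds very tightly. Held that way, even catalytically dead USP7 stabilizes this reporter almost as well as active enzyme, so your zero is too low and potent compounds can look nearly inactive.

Put R35Q into the nanobody. You will lose about half the stabilizing activity, but the signal will depend on catalysis and respond to inhibitors. Make active, dead and enzyme-free versions, and compare their GFP at equal mCherry. Start ranking once the dead fusion sits near baseline and 10 μM FT671, given for at least 16 hours, suppresses the active one.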